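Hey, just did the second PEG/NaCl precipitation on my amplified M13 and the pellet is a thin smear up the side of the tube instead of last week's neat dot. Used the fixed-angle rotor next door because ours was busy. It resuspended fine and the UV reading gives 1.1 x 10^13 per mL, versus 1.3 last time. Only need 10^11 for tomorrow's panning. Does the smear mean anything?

No, the smear is almost certainly just the rotor. A fixed-angle rotor deposits phage along the outer wall, and how tightly they collect depends on the angle and the tube. Your readings of 1.1 and 1.3 x 10^13 per mL are within normal variation between preps.

For 10^11 particles you need about 9 µL, so keep the stock at 4 °C overnight and pan as planned. Next time you borrow that rotor, mark the outward side of the tube and rinse that whole wall when resuspending, as the film can be hard to see.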